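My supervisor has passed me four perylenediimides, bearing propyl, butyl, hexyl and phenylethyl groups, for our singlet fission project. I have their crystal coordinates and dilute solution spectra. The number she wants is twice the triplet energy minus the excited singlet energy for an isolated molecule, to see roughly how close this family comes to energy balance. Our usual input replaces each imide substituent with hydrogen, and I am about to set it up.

Would losing the chains matter here? It matters when calculating the coupling in a stacked pair where a chain lies over the neighbour's π core, because a short cap deletes that contact. My target is an energy difference within one isolated molecule, so no neighbour enters it. The frontier orbitals have nodes at the imide nitrogens, and these substituents should shift excitation energies by only about 0.05 eV or less. I will use hydrogen caps as usual, compute the singlet and triplet energies with dynamic correlation, and report 2E(T₁) − E(S₁).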